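How can a working protein give a blank result? Put a weak phosphate transporter into yeast that lack their own, offer phosphate as the sole source of phosphorus, and you may see no colonies. Probably some phosphate gets in, but you have asked for enough to live on.

Or give young brain organoids the thyroid hormone T4, and look for its product, T3, in the medium. You may find none, although broken-up tissue converts it. Possibly the cells hold on to T3 or degrade it. Both assays put a second hurdle behind the one we care about.

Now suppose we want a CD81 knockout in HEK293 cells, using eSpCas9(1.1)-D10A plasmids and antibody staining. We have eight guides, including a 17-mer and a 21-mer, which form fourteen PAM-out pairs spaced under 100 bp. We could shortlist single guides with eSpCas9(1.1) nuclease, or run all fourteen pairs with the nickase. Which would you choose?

Look for the second hurdle. We care about nicking by the HNH domain, our counterpart of transport or conversion. To score with the nuclease, a guide must also support RuvC cutting, much as T3 must also get out. So the shortlist risks being too short, and our best pair might never be assembled.

That mechanism is only a candidate, since a strong partner may also carry a weak one. But guides that are feeble with this nuclease can do well in nickase pairs, and that includes 17-mers and 21-mers. Neither nuclease activity nor length is grounds for exclusion.

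So run the fourteen, three times independently, with non-targeting and single-guide controls. Subtract background from knockout at day 10, and divide by the fraction transfected at day 3. Let a guide go only when every pair containing it is clearly beaten.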